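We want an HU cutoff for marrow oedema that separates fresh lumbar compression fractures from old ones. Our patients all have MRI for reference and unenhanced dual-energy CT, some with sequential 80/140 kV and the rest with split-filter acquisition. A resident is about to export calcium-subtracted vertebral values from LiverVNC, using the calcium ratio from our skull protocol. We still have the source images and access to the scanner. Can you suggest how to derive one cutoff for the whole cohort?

Hold the export, because your cutoff depends on how completely bone is subtracted. By default, LiverVNC adjusts the entered ratio for body size as though it belonged to iodine. Calcium's ratio varies less, so the adjustment goes too far.

Its direction can differ between your groups, as ratios may climb with size in sequential imaging and drop with a split filter. Calculated calcium divided by true calcium is roughly (R_true − 1)/(R_effective − 1), with R_effective being the adjusted ratio. Sequential lumbar scans would miss about a fifth of the calcium, leaving dense, compacted bone bright enough to imitate oedema. In split-filter scans, the denominator can vanish or change sign, pinning values at either end of the scale.

1. Scan a blank and several calcium concentrations in a phantom matching your patients' abdomens, using both protocols.
2. Fit low-energy HU against high-energy HU to obtain each protocol's ratio from the slope. Repeat at another diameter to learn the trend, adding sizes to cover your cohort.
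3. Turn the iodine beam-hardening correction off and enter the ratio for the relevant size and protocol. This is the decisive step. An abdominal ratio with the correction still on accounts for size twice.
4. Select basis materials suited to the background, using fat and resin for resin standards and marrow-appropriate values for patients.
5. Calibrate enhancement against concentration for every size and protocol.
6. Subtract the blank's virtual non-contrast value from each standard's. An upward trend with concentration calls for a lower ratio, and a downward trend calls for a higher one. Iterative reconstruction will not fix either.
7. Reprocess the patients and construct ROC curves against MRI separately by protocol. Pool them only if marrow values and cutoffs agree, then validate on held-out patients.

The quoted bias rests on narrow phantom evidence, so let step 6 decide whether your own settings are adequate.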